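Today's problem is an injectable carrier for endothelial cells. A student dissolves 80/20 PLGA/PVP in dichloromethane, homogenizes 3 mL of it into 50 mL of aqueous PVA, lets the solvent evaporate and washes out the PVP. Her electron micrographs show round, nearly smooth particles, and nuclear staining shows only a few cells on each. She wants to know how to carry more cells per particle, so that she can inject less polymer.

Remake the particles with 1.0 mL of polymer solution in that 50 mL bath before you touch the seeding protocol. Large pores help particles carry cells, and pore size peaks within a narrow range of oil-to-water ratios. With her blend, expect submicron pores at 1% v/v, micron-scale pores at 2–2.5%, and small pores or none from 3% upward. She is at 6%.

Some of you will want to go below dichloromethane saturation, roughly 1–1.5%, so that the droplets harden before the PVP escapes. That goes too far, because the useful range sits somewhat above saturation.

The evidence for this range comes from one formulation, so she should check 0.75, 1.0, 1.25 and 1.5 mL, measuring pores on several particles per batch by SEM. Then she can hold the ratio at 2% and move toward 40/60 PLGA/PVP, aiming for pores of ten microns or more. Pores that large may roughly double the load over smooth particles. She should confirm PVP removal by FTIR and count cells per particle again before calculating how much to inject.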